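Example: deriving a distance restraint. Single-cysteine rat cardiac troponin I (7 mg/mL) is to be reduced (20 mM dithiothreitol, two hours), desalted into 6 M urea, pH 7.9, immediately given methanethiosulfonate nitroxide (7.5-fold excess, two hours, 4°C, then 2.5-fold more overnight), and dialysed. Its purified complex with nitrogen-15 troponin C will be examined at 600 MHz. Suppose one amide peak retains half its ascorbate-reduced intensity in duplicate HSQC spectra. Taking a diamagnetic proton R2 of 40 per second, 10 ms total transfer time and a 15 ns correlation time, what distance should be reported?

First convert the intensity ratio into a paramagnetic relaxation rate, Γ. The label both broadens the peak and causes signal loss during transfer, so the ratio is R2 × exp(−Γt)/(R2 + Γ). Here this gives:

0.5 = 40 × exp(−0.010Γ)/(40 + Γ)

Solving numerically gives Γ ≈ 23.4 per second.

Next convert that rate into a distance:

r⁶ = (K/Γ) × [4τ + 3τ/(1 + ω²τ²)]

For a nitroxide and a proton, K is 1.23 × 10⁻³² cm⁶ s⁻². At 600 MHz and 15 ns, ωτ is about 57, so the second term is negligible and the bracket equals 6.0 × 10⁻⁸ s. Thus r⁶ is about 3.2 × 10⁻⁴¹ cm⁶, and r is 17.8 Å.

This assumes that every complex carries a label. Could unlabelled troponin I be propping up the peak and making the amide seem too distant? The conditions make a large unlabelled fraction unlikely. The cysteine is freshly reduced, the dithiothreitol is removed, and urea exposes the site. Methanethiosulfonates react with accessible thiols within minutes at pH 7.9, and this one is supplied in tenfold total excess with a night to finish.

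The sixth root also softens any modest shortfall. If 10% escaped labelling, the true ratio for labelled complexes would be (0.50 − 0.10)/0.90, or 0.44, giving about 17.3 Å. Even 20% would bring it only to about 16.6 Å. Both shifts fall well within the few ångströms normally allowed for motion of the label and uncertainty in the correlation time, so no correction is needed.

Report a distance of **about 18 Å** between the amide proton and the nitroxide's unpaired electron, entered as a restraint with bounds of roughly ±4 Å.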